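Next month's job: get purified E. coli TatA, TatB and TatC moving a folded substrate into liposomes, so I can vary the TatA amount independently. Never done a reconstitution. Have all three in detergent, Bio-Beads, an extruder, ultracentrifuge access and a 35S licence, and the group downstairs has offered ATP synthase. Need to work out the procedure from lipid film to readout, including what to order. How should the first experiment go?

Source the E. coli glycolipid MPIase first, since it appears to recruit precursors and TatABC in phospholipids alone barely transports. The method isn't widely replicated, so test 35S pre-SufI on Tat-overexpressing and Tat-deleted inverted vesicles. Varying TatA expression there is also your fallback.

Order E. coli polar lipids, dioleoylglycerol, octyl glucoside, 35S methionine, a translation kit, ATP, creatine phosphate and kinase, ACMA, CCCP, proteinase K and PMSF.

Hydrate 13 mg of film to 20 mg/mL, sonicate and dissolve in 5% octyl glucoside. Stir with 200 mg Bio-Beads (4°C, 30 minutes). Add 1 µM ATP synthase, 100 µg each of TatB and TatC, and 0, 100 or 1,000 µg TatA. Mix for three hours, remove the beads and pellet.

Mix 4:1 by phospholipid with liposomes containing 25% each MPIase and dioleoylglycerol (5% final). Freeze, thaw and sonicate three times, then extrude at 400 nm.

Confirm ATP-driven ACMA quenching. Incubate with substrate and 5 mM MgATP plus regeneration (37°C, 30 minutes), digest at 25°C, stop with PMSF and phosphorimage the gel. Count protected precursor, since cleavage may be absent. Include CCCP, twin-lysine, Triton and no-MPIase controls.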